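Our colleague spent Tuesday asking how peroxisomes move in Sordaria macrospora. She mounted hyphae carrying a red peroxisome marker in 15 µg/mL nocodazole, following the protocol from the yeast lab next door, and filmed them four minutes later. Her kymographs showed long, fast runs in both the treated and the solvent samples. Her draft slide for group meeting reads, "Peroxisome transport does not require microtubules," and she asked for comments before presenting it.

The slide goes beyond the data, because nothing shows that the microtubules disappeared. Her dose is about 50 µM. In the related fungus Podospora anserina, rapid disassembly takes around 350 µM, and bundles persist at half that. Her peroxisomes may simply be running on surviving tracks.

She should obtain a strain with green tubulin and expose it to approximately twofold steps from 30 to 350 µM, keeping the same hyphal type, mount and four-minute wait. The working dose is the lowest that leaves no bundles. To reach that range, she needs a 10 mg/mL stock in DMSO, warmed gently if necessary. The highest step takes 10.5 µL per mL of final medium, with about 1.1% DMSO in the matched control. Each dilution should be fresh and inspected for precipitate.

She can then record peroxisomes and tubulin together. Runs that continue in cleared cells would support her claim. If runs cease, recovery after washout would argue against toxicity.

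The Podospora figure is thinly supported and experience varies among labs. Sordaria may need much less, which this series will reveal.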